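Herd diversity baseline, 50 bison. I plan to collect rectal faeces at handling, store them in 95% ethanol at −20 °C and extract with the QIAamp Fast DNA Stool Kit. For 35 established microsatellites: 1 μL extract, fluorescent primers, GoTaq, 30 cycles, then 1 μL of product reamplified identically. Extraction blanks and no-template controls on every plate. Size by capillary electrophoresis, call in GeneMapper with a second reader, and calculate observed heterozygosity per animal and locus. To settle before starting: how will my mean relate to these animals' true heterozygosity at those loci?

My mean will probably fall below the true heterozygosity, by an amount this design can't measure.

Faecal DNA is mostly microbial and dietary, and the bison fraction is often degraded and accompanied by inhibitors. Fresh rectal samples and cold ethanol help, but 1 μL of a poor extract may hold few amplifiable copies. If one allele is missed early, reamplification just strengthens the other into a convincing homozygote. False alleles push the opposite way but are usually rarer. For illustration, dropout in 10% of heterozygous calls would turn a true 0.60 into 0.54, which could pass for a real loss of diversity.

Blanks won't detect this, a second reader sees the same missing peak, and averaging over 35 loci preserves the bias.

Since the animals are being handled, I'll take blood or tail hair, at least from a subset, to measure dropout per locus. I'll also confirm faecal homozygotes in at least three independent PCRs from the extract and exclude unreliable loci before setting the baseline.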